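Someone studying phosphorylation would assume that swapping serines for alanines leaves a nearby binding motif working, so long as its core is untouched. But binding can weaken anyway, probably because the partner also grips the flanking residues. The missing phosphates then get blamed for the whole defect.

Whenever functions overlap in their parts, a change aimed at one can hit another.

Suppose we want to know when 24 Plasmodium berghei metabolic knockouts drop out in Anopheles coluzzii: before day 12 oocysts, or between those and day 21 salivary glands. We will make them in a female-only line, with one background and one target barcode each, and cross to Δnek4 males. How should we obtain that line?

We need a mutation with a single consequence, just as the biochemist did. Our sterility deletion is the alanine swap, and development after fertilization is the binding we hope to preserve. If it suffers, we could assign a knockout a time of failure that really reflects its background.

Δmap2 is tempting, and its barcode holds at 50% in blood. In oocysts and gland sporozoites, however, the share is lower and highly variable, possibly because sporozoite development is impaired. Choose Δhap2, and test it in a pilot cross. At each stage, in every replicate, divide background reads by background plus target reads. Accept the line if that stays near half, with scatter comparable to blood.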